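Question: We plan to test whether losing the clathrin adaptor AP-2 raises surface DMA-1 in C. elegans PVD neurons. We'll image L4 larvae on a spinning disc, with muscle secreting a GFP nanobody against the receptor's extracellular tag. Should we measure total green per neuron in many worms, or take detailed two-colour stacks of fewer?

Best answer: Your label has hours to follow its target somewhere else, and any marker that survives a move can misreport what lies beneath it. Natural killer cells, for instance, pick up the marker CD3 by touching activated T cells, and are then thrown out of counts as T cells.

Your nanobody binds outside and rides inward with DMA-1, and acidity and degradation may not erase it. Losing AP-2 actually dims this reporter, probably because much of the normal glow is internal. Totals alone would suggest that surface receptor had fallen.

Take the stacks. Green records past surface exposure, so you need to know which pool supplies it. Add a red tag on the receptor's cytoplasmic side to follow expression. In wild type, compare summed punctate and diffuse green, and check puncta against the late endosome marker RAB-7. Then measure total green and puncta per micron in each genotype. If both fall while expression and nanobody secretion hold, suspect reduced uptake first.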